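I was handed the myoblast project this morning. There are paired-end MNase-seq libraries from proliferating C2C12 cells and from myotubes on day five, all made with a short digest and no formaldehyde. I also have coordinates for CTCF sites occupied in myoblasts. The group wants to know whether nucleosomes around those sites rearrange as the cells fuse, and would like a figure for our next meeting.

These reads exist because something shielded DNA from the enzyme. After a short digest, many nucleosomes still carry linker, while an occupied CTCF site can leave a piece of about 122–137 bp. If I take the usual 130–200 bp, I may draw CTCF as a nucleosome and then mistake changed binding for remodelling.

So the size selection is my main decision. I'll start with 162–188 bp for the flanks and follow 122–137 bp on its own track. Leaving out 138–161 bp costs me the textbook 147 bp reads, but the central population can spill into that range.

I shouldn't take those numbers on trust. They come from one protocol, and other labs see different things. I'll plot length against midpoint distance from the motif in whichever stage is more strongly bound, then put my minimum above where the central cluster fades while keeping the flanks. A whole-genome histogram would drown these sites out.

Once I know the digests are comparable, both stages get the same windows. For each class, I'll count midpoints in 10 bp bins, smooth over three bins and divide by the regional mean. That lets me compare positioning, though not absolute occupancy.

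At bound sites I expect a short-fragment peak inside a gap between long-fragment arrays. I can't call that gap nucleosome-free, since my cutoff could hide fragile nucleosomes. Next I'll cluster sites by central signal in the bound stage and plot both classes for those same groups in both stages, in case averaging conceals a subset.

Finally, I need to request CTCF ChIP for each stage and H3 ChIP after light and heavier digestion. Central H3 that drops with more digestion would suggest fragile nucleosomes. Until then I won't name the particle or say CTCF has left, especially if the arrays survive.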